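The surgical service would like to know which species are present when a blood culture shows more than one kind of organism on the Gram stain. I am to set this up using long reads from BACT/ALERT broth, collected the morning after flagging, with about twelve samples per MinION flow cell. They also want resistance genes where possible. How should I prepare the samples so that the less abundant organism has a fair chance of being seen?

These bottles have already flagged, so the culture has done most of the enrichment for me. Typically only around a third of the bases will be human. Host depletion is tempting when I want a minor organism, but even a perfect job would add about 60% to its reads, and would leave it just as outnumbered by the dominant species. Meanwhile, the MolYsis and QIAamp DNA Microbiome kits produce dilute, impure DNA with no usable sequence in one laboratory, if not more widely. I could lose both organisms that way.

My procedure will be as follows.

1. I will extract 1–1.5 mL of untreated broth with the QIAamp BiOstic Bacteremia kit, within 28 hours of flagging.
2. I will measure purity, and use 1.8× AMPure XP beads if A260/230 is below 2.2 or A260/280 is below 1.8.
3. I will run barcoded rapid libraries on R10.4.1 with ordinary sequencing. Adaptive sampling against human DNA gives slightly more complete assemblies at one hour, but less complete ones by eight.
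4. I will remove human reads with NoHuman at default settings, then classify and assemble the remainder.
5. I will estimate each species' coverage by dividing its bases by its genome size. Reliable resistance-gene detection needs about 25-fold, which takes 15–20 hours for *E. coli* or *Klebsiella pneumoniae* at this pooling. A minor member will need longer.

The first several bottles will show me the human share in our hands. Only if most bases are human and coverage falls short will I try depletion. I would then barcode pure depleted and direct extracts from the same bottles, load equal amounts on a spare flow cell, and switch only if the pores survive and depletion gives more microbial bases.

Otherwise, I will keep extracting directly and give a thinly covered second organism a longer run or a smaller pool.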